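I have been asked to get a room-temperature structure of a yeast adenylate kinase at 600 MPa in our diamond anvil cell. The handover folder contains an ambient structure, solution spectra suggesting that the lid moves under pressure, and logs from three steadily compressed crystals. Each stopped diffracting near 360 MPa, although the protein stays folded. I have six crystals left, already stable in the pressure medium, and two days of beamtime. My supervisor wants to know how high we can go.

A quick report would call 360 MPa the limit, and that could understate the usable range by half. A steady ramp may leave neighboring molecules in different conformations, destroying long-range order before the lattice can switch cooperatively. My instinct is to wait at 600 MPa, but I cannot count on a ruined lattice recovering.

I will put the wait earlier. I will take a fresh crystal to about 240 MPa, two-thirds of the failure pressure, check that cell volume is still falling linearly, and leave it for 12–16 hours. Weaker spots there will not make me discard it. In the morning I will remeasure the pressure, try climbing 50 MPa every 5–10 minutes, and collect once pressure and cell dimensions settle. A break in the volume curve would support a transition.

These settings are guesses, since the approach rests on one crystal form of Ras. If diffraction still fails, the second night goes to a new crystal at another holding pressure. If the shifted lid cannot fit the lattice, waiting probably will not help.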